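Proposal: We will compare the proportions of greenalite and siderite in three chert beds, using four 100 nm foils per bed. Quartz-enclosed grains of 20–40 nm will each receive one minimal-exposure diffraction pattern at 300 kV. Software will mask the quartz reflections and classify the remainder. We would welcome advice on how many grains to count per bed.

Review: Sample size depends on how reliably you can classify a crystal seen through another crystal. Beams diffracted by one are diffracted again by the other, and land where a mask of host reflections won't catch them. Your software would read these quartz-derived spots as mineral spots, rejecting or mislabelling grains, and counting more wouldn't remove that error.

In practice, quartz amorphizes before either mineral, although the reason is unknown. Use that before classifying. After calibration and texture imaging, record an initial pattern and irradiate the entire selected area, avoiding a fully focused probe, until only a halo near 4 Å remains of the quartz. Try an expendable grain first. Classify the spots that persist unmoved, requiring both 7.2 Å and roughly 23 Å from edge-on plates for greenalite. Then set your count from the proportions and usable fraction in a pilot foil treated this way.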